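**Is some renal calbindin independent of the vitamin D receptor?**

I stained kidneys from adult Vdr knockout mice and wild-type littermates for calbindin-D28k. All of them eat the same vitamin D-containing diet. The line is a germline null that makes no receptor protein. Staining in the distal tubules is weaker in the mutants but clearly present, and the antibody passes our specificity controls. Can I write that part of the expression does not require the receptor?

**Best answer:** Yes. Remaining signal can mislead when a dietary ligand induces a gene first and the receptor is deleted afterwards, because the earlier expression may linger for weeks. That calls for withholding the ligand, deleting, and then refeeding. Your mice are germline nulls, so their kidneys never had the receptor, and nothing it induced can be left over. Keep the diet, quantify both genotypes under identical imaging settings, subtract background, and report the remainder as expression that occurs without the receptor. What drives it is a separate question.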